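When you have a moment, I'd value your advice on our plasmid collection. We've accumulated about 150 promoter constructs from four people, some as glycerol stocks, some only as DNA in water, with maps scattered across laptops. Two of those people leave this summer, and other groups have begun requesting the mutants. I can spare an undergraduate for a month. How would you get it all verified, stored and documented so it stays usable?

Start with the two people who are leaving, since their knowledge is the only part you can't recover later. Have all four hand over tubes and maps now, and fill in one shared spreadsheet with construct name, backbone, promoter coordinates and genome build, mutation, antibiotic, host strain and notebook or paper reference. Give each construct a permanent number.

Have the student work in batches of 24, beginning with requested mutants and the leavers' constructs. Streak the glycerols and transform the DNA-only samples into DH5α, or a stable strain at 30°C for repeats. Grow one colony each, and make both the miniprep and two 20% glycerol stocks from that culture, so that what you verify is what you store. Keep the originals until everything passes.

Use whole-plasmid sequencing, typically around $15 each, which also rebuilds missing maps. Sanger across the insert is adequate for a trusted backbone and for resolving doubtful homopolymers. Check the mutation calls yourself, and reserve week four for failures.

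Keep the glycerols in separate −80°C freezers, DNA in TE at −20°C, and annotated GenBank files under the same numbers in a lab-owned folder. Deposit the popular constructs with Addgene, which then handles shipping and transfer agreements. Finally, name a permanent keeper, and give new plasmids a number only once they have a sequence and a stock.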